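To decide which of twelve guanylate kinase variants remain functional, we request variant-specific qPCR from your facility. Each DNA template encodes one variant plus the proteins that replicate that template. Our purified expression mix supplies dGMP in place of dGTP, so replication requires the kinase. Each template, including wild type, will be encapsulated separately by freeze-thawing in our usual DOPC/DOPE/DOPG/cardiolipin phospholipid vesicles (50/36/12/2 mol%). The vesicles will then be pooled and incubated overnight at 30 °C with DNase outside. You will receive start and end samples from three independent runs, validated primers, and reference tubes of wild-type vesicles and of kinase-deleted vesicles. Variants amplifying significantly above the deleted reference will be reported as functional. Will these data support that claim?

The claim requires each template's amplification to reflect the kinase in its own vesicle. Freeze-thawing exchanges vesicle contents, but it happens before pooling, so it won't mix variants. DNase removes escaped templates, preventing replication outside. Any contaminating kinase activity in the expression mix should appear in the deleted reference too, so that background is covered.

The kinase's product is harder to account for. It makes dGDP, which becomes dGTP, and either would support any template it reached. Charged nucleotides cross a perfect bilayer extremely slowly, which argues for containment. However, phospholipid vesicles in a concentrated expression mix can have transient defects that pass small molecules while retaining DNA and enzymes. DNase would do nothing to stop that exchange, and it has all night to occur.

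How much would be enough? One template in a vesicle four micrometres across is about 50 picomolar. If each copy needs around two thousand guanines, tenfold amplification consumes roughly one micromolar dGTP. These are illustrative figures, but nucleotide substrates are normally supplied at a hundred micromolar or more. Even allowing for two membrane crossings and dilution outside, modest leakage from wild type and active variants could give a dead variant measurable amplification.

Would the reference reveal this? The deleted vesicles sit in their own tube, without any active neighbours, so they would stay low whether or not the pool shares nucleotides. A dead variant fed by its neighbours could therefore significantly exceed them. Three runs would reproduce that bias, and validated primers would faithfully measure it.

As planned, these data would not securely support calling a variant functional. I am unsure how much these vesicles leak, but confident that the references cannot detect it. I would add separately encapsulated kinase-deleted vesicles to each pool, quantify them with primers across the deletion, and require variants to exceed that internal baseline. If it rises well above the isolated deleted reference, incubate the variants separately before classifying them.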